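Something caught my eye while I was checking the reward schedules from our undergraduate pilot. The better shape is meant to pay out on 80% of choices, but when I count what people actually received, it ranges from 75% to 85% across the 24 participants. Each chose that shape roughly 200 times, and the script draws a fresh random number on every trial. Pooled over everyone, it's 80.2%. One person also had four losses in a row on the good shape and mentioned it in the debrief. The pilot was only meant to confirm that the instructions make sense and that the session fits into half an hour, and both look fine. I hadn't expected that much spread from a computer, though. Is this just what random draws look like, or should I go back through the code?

This is just what random draws look like, and there's no need to go back through the code. Each of your observations fits a fair 80% schedule:

1. The spread is the right size. With 200 choices, the standard deviation of a person's payout rate is the square root of (0.8 × 0.2 / 200), or about 2.8 percentage points. Among 24 people, the luckiest and unluckiest typically land about two standard deviations from the mean, which is almost exactly 75% and 85%.

2. The pooled rate is on target. Over roughly 4,800 choices, the standard error is about 0.6 points, so 80.2% is comfortably close.

3. The losing streak is ordinary. Four losses on any particular four choices has a probability of 1 in 625, but 200 choices give each person a little over a one in five chance of meeting such a run. You'd expect it in about five of your participants, so others probably had one and didn't mention it.

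The pilot has done its job, and you can start the main study with the script as it is. Keep saving each trial's choice and outcome, since any learning model you fit will then use the rewards each person actually received.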